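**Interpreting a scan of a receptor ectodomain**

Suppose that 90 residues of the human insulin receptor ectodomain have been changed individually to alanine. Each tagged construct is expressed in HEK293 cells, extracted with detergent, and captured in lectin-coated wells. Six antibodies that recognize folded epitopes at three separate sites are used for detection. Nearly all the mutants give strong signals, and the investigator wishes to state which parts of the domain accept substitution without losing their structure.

These data establish only that the mutants bind antibodies after extraction and capture. Those steps may alter epitope exposure or enrich a subset of molecules, so a sensitive segment can yield many times fewer apparent folding defects than it would in membranes. Evidence for this effect is narrow, and its cause is unsettled, so test for it directly.

Repeat the panel by flow cytometry on fixed, permeabilized cells. Above all, include the mutants that passed the ELISA, since any overlooked defects lie among them. Titrate both assays into the linear range with wild type, and express binding as 100 × (mutant − mock)/(wild type − mock). Set aside constructs whose tag signal is under about 40% of wild type. In each format, flag possible global misfolding when all six antibodies fall below 50%.

Using replicates, classify mutants as retained in both, impaired in both, or format-dependent, and look for clusters on the structure. Neither assay is definitive, so examine disagreements through surface delivery or insulin signaling. Reserve the word "tolerant" for segments that retain binding in both formats.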